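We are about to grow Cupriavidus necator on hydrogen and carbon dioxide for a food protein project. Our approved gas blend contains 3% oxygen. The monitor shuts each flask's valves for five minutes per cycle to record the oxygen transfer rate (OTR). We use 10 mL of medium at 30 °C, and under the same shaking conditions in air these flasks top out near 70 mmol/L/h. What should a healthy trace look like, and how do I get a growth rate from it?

Expect an early exponential rise followed by a long, gradual bend, with hours between the first slowing and the final level. If you use an air trace as your template, you could mistake that bend for a fault in the medium.

Transfer equals kLa × (C* − C), the transfer coefficient times the gap between saturated and actual dissolved oxygen. C* tracks the headspace, and your blend provides little reserve. Oxygen drops whenever the valves shut and sags further as the culture respires faster, so C* is not constant.

First, scale the capacity: 70 × 3/21 gives 10 mmol/L/h. Sketch a curve that leaves the exponential well beneath this value and creeps towards it, perhaps settling slightly lower.

Second, work out the fraction of oxygen used per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Use mol/L/h, litres, hours, kelvin and bar, with R = 0.08314. Examine the unprocessed oxygen readings for drift between cycles too. The curve can be rounded even when each dip is slight.

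Third, take the growth rate from the slope of ln(OTR) against time, using only the linear portion. Take most care here, because every point included from the bend pulls the estimate down.

Fourth, add flasks with 5 and 20 mL. Earlier slowing and a lower plateau at greater volume indicate a transfer limit. Compare hydrogen uptake with its own transfer capacity before attributing that limit to oxygen.

Fifth, vary the nitrogen source concentration at one fill. If the bend stays put, nitrogen shortage is unlikely.

This expectation comes from limited experience with methane-grown cultures, and depletion has not been separated from the effect of the cells' oxygen affinity. Let your first fill series establish how wide the bend is for your strain.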